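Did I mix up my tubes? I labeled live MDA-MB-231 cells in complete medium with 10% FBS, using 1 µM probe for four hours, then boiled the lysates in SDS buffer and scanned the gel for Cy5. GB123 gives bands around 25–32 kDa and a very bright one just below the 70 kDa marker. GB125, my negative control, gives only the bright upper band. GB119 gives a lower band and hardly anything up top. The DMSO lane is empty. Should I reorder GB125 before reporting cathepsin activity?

Keep your stock, because this is the expected pattern. The upper band is most likely albumin from your FBS, at about 66 kDa. Both GB123 and GB125 label it, with no warhead required, and the signal survives a denaturing gel. Seeing a band after SDS treatment therefore does not prove that the warhead reacted. GB119 is faint there, apparently because albumin does not release its quencher. If your control contained appreciable active probe, you would expect the lower bands too.

You still need to test dependence on protease activity. Pretreat for an hour with 50 µM JPM-OEt or 0.1% DMSO, then label as before. The lower bands should fade while the upper one stays. Report only bands that are both inhibitor-sensitive and absent with GB125, and measure each separately, since summing the lane inflates activity.

The published support is thin, and nobody should promise you the same result with other dyes. A sensible check is to incubate probe with complete medium and no cells, then look for the same upper band.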